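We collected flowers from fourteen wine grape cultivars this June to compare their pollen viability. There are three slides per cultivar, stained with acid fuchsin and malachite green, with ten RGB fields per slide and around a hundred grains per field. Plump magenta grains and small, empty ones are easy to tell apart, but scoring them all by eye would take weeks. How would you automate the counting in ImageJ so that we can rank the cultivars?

The usual approach is to count all grains in the red channel and viable grains in the green channel, with one size filter low enough to retain empty grains. Its flaw is that viable pollen of certain cultivars carries small magenta blobs, probably cytoplasm forced out during staining. These pass the filter in green and add nothing in red. At 15 counted blobs per 100 viable grains, a true 80% becomes 92%, and all three slides can agree on the wrong answer.

Begin by viewing original fields from all fourteen cultivars and noting which have blobs. Split the colors, choose separate thresholds for red and green, and apply Dilate, Fill Holes, Erode, and Watershed.

Next, measure objects that you have identified by eye as empty grains, viable grains, or blobs, covering every cultivar. These measurements settle the choice that matters most. **The red minimum goes below the smallest empty grains, while the green minimum goes just below the viable grains of your smallest-grained cultivar.** Empty grains remain in the total because it comes from red.

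Ranges of 60–800 pixels² in red and 100–800 pixels² in green, with circularity of 0.40–1.00, have worked for grapevine. Work out the areas afresh for your camera and objective, keeping the upper limit and circularity permissive. Let staining decide viability, since grain size alone is a poor guide across cultivars.

Your ten fields supply the roughly 1,000 grains a sample needs. Add up their counts and report 100 × green total / red total.

Before ranking, confirm on overlays that each green detection is an entire grain with a red counterpart. The gain from the higher green minimum has not been measured in isolation, so run both minimums and look at what drops out. Check each cultivar separately against a manual percentage. Where blobs are as large as viable grains, score manually or try requiring a matching red object. The final ranking describes staining and does not establish germination.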